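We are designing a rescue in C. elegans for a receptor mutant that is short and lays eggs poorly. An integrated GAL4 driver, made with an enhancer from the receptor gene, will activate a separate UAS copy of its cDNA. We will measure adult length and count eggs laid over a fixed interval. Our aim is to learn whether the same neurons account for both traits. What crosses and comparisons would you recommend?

Find out what the driver does by itself before you interpret the rescue. If length recovers and egg laying lags, it will be tempting to conclude that egg laying needs other neurons. Yet a driver built from a gene's own enhancer can damage one trait and conceal its rescue. In Drosophila, drivers carrying the Lgr3 fragment R18A01 impair glue spreading while leaving puparium shape normal. Whether your worm enhancer does anything similar is an open question, which one extra genotype can answer.

1. Outcross the driver and recover sibling lines with and without it, both with a normal receptor gene and no UAS transgene. Match the driver copy number to that of your planned rescue.
2. Raise the lines side by side and score age-matched adults without knowing their genotypes.
3. Analyze length and egg laying separately. Normal length tells you nothing about whether the driver affects laying.
4. If only carriers have a defect, choose an enhancer from an unrelated gene that covers your candidate neurons, and put the new driver through the same comparison. Do not count on reintegrating the old one, since the fly defect follows its fragment across sites and activators.
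5. Perform the rescue with a driver that passes, alongside mutant and wild-type controls. Make sure that any interfering construct is absent from these animals.

Why would a driver cause a defect with nothing to drive? The mechanism is unknown, even in the fly. The extra enhancer DNA might be sufficient, or the harm might require an activator expressed in those cells. The masking itself is straightforward: every rescued animal carries the driver, and so is exposed to its effect.

You can decide without settling the mechanism. If driver-only worms are normal for the trait that resists rescue, investigate coverage, dose and timing. If they share the defect, change drivers first.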